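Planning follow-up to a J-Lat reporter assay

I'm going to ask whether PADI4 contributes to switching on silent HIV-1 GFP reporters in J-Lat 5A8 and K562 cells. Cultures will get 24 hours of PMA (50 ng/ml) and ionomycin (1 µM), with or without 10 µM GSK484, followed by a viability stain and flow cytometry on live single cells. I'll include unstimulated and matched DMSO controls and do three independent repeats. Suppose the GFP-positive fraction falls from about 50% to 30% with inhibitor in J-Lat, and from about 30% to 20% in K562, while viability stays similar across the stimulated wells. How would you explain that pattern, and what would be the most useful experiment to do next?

Within minutes of stimulation, a cell experiences PKC activation and a calcium rise. NF-κB, AP-1 and, particularly in J-Lat, NFAT then drive the silent promoter, and GFP accumulates over the following hours. Calcium can also activate PADI4, whose citrullination of histones could make that promoter easier to switch on. GSK484 binds reversibly and prefers the low-calcium enzyme, so it is best present before stimulation and throughout. GFP is stable enough that staining and a short wait for cytometry should preserve the record of activation.

One concern is that the inhibitor merely makes cells sick. Selective death would need to remove over half of the would-be positive J-Lat cells to turn 50% into 30%. Similar viability argues against that, particularly if live-cell counts also match.

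Another is action on a different target. Although 10 µM is well above the biochemical IC50, it is a customary cellular dose, and GSK484 is selective for PADI4 over related enzymes. An unrelated effect on signalling or expression would have to account for much of a 33–40% relative reduction. Nothing described points to that, although using one compound in two lines cannot exclude it, and PADI4 expression should be confirmed in each.

The likeliest working explanation is that PADI4 activity helps a proportion of reporters cross the activation threshold, without being shown to be essential. The reductions, 40% in J-Lat and about 33% in K562, are similar and suggest a contribution that is not restricted to T cells. The most useful next experiment is PADI4 knockout or knockdown, stimulated with and without GSK484, with rescue by wild-type or catalytically inactive enzyme and a citrullinated H3 blot to confirm target engagement. If the explanation is right, depletion will lower the GFP-positive fraction, the inhibitor will add little, and only active enzyme will restore the response. Continued inhibition in knockout cells would instead identify an off-target effect.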